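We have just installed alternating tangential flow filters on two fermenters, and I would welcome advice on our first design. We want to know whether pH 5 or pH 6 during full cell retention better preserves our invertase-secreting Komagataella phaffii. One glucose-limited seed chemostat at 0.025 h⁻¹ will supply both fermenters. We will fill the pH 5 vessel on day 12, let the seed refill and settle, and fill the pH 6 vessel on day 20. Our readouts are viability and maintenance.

Fill both fermenters on the same day from a larger seed, or give each its own seed of equal age. Sharing a chemostat does not make cells drawn eight days apart equivalent. Longer residence at such a slow rate can reduce later viability and roughly double maintenance, which your design would attribute to pH 6.

Fix the transfer date first, and start continuous feeding about 280 hours earlier. That gives 0.025 × 280 = 7 volume changes. Verify steady state, agree on a latest transfer time, and postpone inoculation if either filter will be unavailable. Keep this timing for every replicate.

During retention, measure dry weight, viable fraction and invertase. Obtain maintenance, mS, by fitting biomass accumulation with qS = μ/YXS + mS + qP/YPS, accounting for retained dead cells. The q terms are glucose uptake and production per viable biomass, μ is growth rate, and the Y terms are maximum yields.

Support for the size of this effect is slim, and its cause is unknown. Before accepting older seeds, compare replicated transfers at two ages and one pH.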